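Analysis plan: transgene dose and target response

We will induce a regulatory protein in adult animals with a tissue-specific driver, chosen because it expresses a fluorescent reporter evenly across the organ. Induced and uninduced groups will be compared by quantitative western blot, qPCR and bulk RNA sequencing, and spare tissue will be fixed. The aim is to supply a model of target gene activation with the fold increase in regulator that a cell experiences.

The model input will be chosen only after we have measured what fraction of cells accumulate the regulator. The reporter maps driver activity, but a different construct may be transcribed, translated or degraded unevenly. Blots and qPCR both average over cells, so their agreement cannot settle this.

1. We will immunostain the regulator itself in induced and uninduced tissue, matched to the lysates for age, dose and induction time.
2. Cells will be identified from a separate nuclear stain so that negatives are counted. We will record background-subtracted intensities from unsaturated images.
3. If the whole distribution shifts together, the bulk protein ratio, B, will serve as the per-cell estimate. Otherwise, we will set a threshold from uninduced controls and score the responding fraction, f, in each animal.
4. The responders' mean ratio will be R = [B − (1 − f)r]/f, where r is the other cells' level relative to baseline. If they are unchanged, R = 1 + (B − 1)/f. Should a third respond, their increase would be three times what the blot suggests.
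5. We will bootstrap over biological replicates, vary the threshold and compare R with imaged intensities, allowing for differences between nuclear and total protein.
6. The model will be run separately at R and r, with outputs weighted by f and 1 − f, since a nonlinear response cannot be predicted from the mean input. We expect cell-autonomous target changes to be diluted in the sequencing data.

The calculation assumes similar cell sizes and baselines. Undetected weak induction would inflate R, while contaminating unresponsive tissue would lower it. If staining fails, we will report B as a tissue average and model a range of f. Evidence for uneven accumulation under a uniform driver is narrow, so we will presume neither outcome.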